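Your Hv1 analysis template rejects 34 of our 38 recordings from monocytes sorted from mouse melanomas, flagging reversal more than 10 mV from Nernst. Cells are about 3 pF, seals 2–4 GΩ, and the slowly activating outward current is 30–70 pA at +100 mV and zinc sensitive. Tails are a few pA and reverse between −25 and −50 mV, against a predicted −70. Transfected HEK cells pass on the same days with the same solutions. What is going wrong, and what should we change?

Most likely, leak is distorting tails too small to measure reliably, so the template rejects real Hv1 currents. A 2–4 GΩ seal contributes 0.25–0.5 nS, while your current implies only 0.2–0.4 nS of proton conductance. With leak reversing near zero, the total would reverse around −35 mV, much as you see. Large HEK currents swamp the same leak, and their passing argues against bad solutions.

- Check leak first using your existing recordings. Measure only the decaying tail relative to its settled baseline, blanking the capacitive transient, or subtract traces in zinc. Resolvable tails should reverse nearer −70 mV. Avoid P/4 subtraction if its subpulses open channels.
- A contaminating chloride or cation current is next. Use NMDG methanesulfonate solutions and change bath pH by half a unit, which should shift a proton reversal by about 29 mV.
- Proton depletion is possible in such small cells. If reversal becomes more positive with longer prepulses, shorten them and use 100 mM pipette buffer.

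I wouldn't widen the 10 mV window, but would stop requiring reversal in these cells and measure it in granulocytic cells from the same tumors as indirect support. Report existing recordings with stable seals as zinc-sensitive current density.

For new recordings, aim for seals above 10 GΩ and pilot ramps, which these cells may tolerate better than long steps. Hold at −80 mV and ramp from −60 to +150 mV over two seconds every 10–15 seconds. Subtract each sweep's linear leak, fitted between −60 and −30 mV, and average two or three sweeps near +145 mV. Accept stable cells whose current clearly exceeds subtraction error and shrinks reversibly in acidic baths, with threshold rising about 40 mV per pH unit. Finish with 200 µM ClGBI, which should block most of it.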